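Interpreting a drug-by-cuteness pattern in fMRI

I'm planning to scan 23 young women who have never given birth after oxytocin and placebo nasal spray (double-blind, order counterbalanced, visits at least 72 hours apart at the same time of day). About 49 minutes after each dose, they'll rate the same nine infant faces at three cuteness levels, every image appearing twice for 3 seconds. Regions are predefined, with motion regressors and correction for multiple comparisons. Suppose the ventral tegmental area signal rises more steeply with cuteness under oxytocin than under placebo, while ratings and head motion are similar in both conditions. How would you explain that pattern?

The ventral tegmental area helps signal reward and motivational value, and it receives oxytocin input implicated in caregiving. A steeper slope means that its response distinguishes more strongly between cuter and less cute faces under the drug.

Could the spray simply have shifted the signal in general? A uniform shift would move all three cuteness levels together and leave the slope unchanged. Each woman also serves as her own control and sees the same images, while counterbalancing spreads familiarity across the two treatments. Similar head motion makes a movement artefact unlikely.

The unchanged ratings are compatible with this. Judging how cute a face looks and being drawn to it are partly separate processes, so a woman can give the same score while her reward circuitry responds differently. The BOLD signal does not measure dopamine release directly, so that mechanism remains an inference.

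The best explanation is that oxytocin increases this reward region's sensitivity to infant cuteness, plausibly giving cuter faces more motivational salience without detectably changing explicit judgements.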